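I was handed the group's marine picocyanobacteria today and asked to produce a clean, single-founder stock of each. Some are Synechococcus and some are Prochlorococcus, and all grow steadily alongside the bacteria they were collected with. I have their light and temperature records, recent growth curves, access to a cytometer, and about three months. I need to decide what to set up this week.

I should spot roughly one cell at a time onto a filter over living helpers, and get those spots completely dry. Diluting in liquid would strip away the heterotrophs these cells often need. Pour plating would retain them but probably let them swim into my colonies. The filter keeps the chemical exchange without the contact.

First I'll count both populations by SYBR Green and pigment fluorescence, passaging in exponential growth until heterotrophs are below half, preferably below a tenth. Meanwhile I'll bring Henriciella to mid-exponential phase in marine broth.

My base will be 0.3% low-melting-point agarose boiled in sterile seawater. Pro99 nutrients, fresh sodium sulfite (1 mM), and sodium bicarbonate (6 mM) go in at 45°C, and helpers (100,000/mL) at 35°C. Each dish gets 15–20 mL and at least ten minutes to set.

I'll have suspensions of 500, 250, and 125 cells/mL ready before placing the 47 mm, 0.2 µm polyethersulfone filters, since early placement slows drying. Each takes twelve 10 µL drops, then 30–60 minutes under laminar flow. I mustn't cut this short, or contaminants will move and multiply.

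Sealed plates will sit upright in their normal conditions, away from warm shelves that cause condensation. Separate undiluted spots and pour plates are my controls. Dense spots should show within a fortnight, and individual colonies in four to six weeks.

At the lowest density, full recovery means about 1.25 colonies per spot and exp(−1.25), or 29%, blank. If I get far fewer colonies, I can't confidently claim single founders.

I'll pick many of those colonies into 200 µL of medium each and test 20 µL in 180 µL of marine broth. Clouding within three days disqualifies a clone. The others get checked for stained cells lacking chlorophyll, before and after scale-up, and contaminated ones get replated.

Not every strain will cooperate. Growth only in controls means trying another helper. Failure in pour plates too may mean liquid dilution with helpers that I remove later.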